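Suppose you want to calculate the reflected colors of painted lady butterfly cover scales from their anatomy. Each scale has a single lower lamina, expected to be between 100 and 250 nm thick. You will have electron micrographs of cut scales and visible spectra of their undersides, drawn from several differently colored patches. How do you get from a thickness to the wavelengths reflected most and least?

Light returns from both lamina surfaces. For thickness d, index n and internal angle θ, the paths differ by 2nd cos θ. One reflection reverses phase, so troughs fall at λ = 2nd cos θ/m and peaks at λ = 2nd cos θ/(m − ½), for m = 1, 2 and so on. Take n = 1.56 and average the modeled spectra over your thicknesses and illumination angles.

This assumes an ideal film and accurate inputs. Near normal incidence, an extra 20 nm moves the first trough about 60 nm redward. Junonia and Precis spectra can depart that far from predictions based on sections, although laboratories disagree. For painted ladies, treat it as something to check.

Verify both instruments with a reference film, then compare observed and calculated positions across patches. Only if they differ consistently, try replacing d with d + c, fitting c yourself. This first remedy is unproven. Since n and d enter as a product, and the optics may be more complex, d + c needn't be the true thickness. Keep c only if it improves predictions for patches excluded from fitting.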